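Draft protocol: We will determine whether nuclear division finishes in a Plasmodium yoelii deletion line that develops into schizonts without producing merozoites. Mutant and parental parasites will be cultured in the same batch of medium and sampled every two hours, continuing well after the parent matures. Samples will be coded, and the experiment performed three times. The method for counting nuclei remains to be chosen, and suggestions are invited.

Comments: The obvious objection, that the mutant might merely be slow, is met by your extended sampling.

The harder matter is that you must decide whether a transition has occurred in specimens that stop somewhere near it. Changes leading up to a transition appear both in those that cross it and in those that fall short, so scoring them overcounts crossings. In MYC-driven mouse prostate tumours, for example, glands shed their muscle sheath before they invade, and treating that loss as invasion inflates the cancer count.

Your equivalent would be the appearance of separate fluorescent DNA spots. Plasmodium pulls its chromosomes apart without opening the nuclear envelope, and divides its nuclei for the last time at segmentation. Hoechst foci in your mutant may therefore be chromosome sets within undivided nuclei, making a failed division look finished. This rests on sparse evidence from P. berghei and needs checking in your species.

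1. Count nuclear bodies on Giemsa thin smears, scoring 100 schizonts per line.
2. At the same late time point, stain with Hoechst 33342 for ten minutes at 37°C and record "foci" separately.
3. Set common bins from mature P. yoelii controls, in which the stains should roughly agree.
4. Compare DNA content by flow cytometry.
5. Read normal DNA, many foci and few nuclei as suggesting failed final division. Giemsa can merge crowded nuclei, so image the envelope before stating either outcome.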